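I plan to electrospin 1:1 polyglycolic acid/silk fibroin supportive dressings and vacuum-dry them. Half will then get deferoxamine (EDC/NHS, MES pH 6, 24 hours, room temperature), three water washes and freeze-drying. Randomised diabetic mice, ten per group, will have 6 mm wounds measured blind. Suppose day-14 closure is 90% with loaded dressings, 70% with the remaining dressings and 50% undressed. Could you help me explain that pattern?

The two steps in that pattern probably have different causes. Going from 50% to 70% fits what a fibrous dressing does by itself: it protects the wound, limits drying and gives cells a surface to migrate along. The further rise fits deferoxamine's iron chelation, which inhibits prolyl hydroxylases and stabilises HIF-1α, supporting the VEGF production and vessel growth that diabetes impairs. Coupling should mainly use the drug's terminal amine, leaving its iron-binding hydroxamates available, although tethered drug would act mostly outside cells until released.

Only the loaded dressings undergo coupling, so I would consider whether EDC/NHS cross-linking of the silk improves closure through mechanical support. To explain 20 percentage points, it would have to substantially change the forces on the wound. A thin, wet mat transmits little force unless firmly anchored, and mouse wounds close largely by contraction, which a stiffer, anchored dressing would tend to resist. Some change in stiffness is plausible, but it is an unlikely source of that much benefit.

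The soaking and washing could also remove residual spinning solvent or begin to hydrolyse the polyglycolic acid. However, thorough vacuum-drying should leave little solvent in thin mats, and one day at pH 6 and room temperature is mild for a polymer that loses strength over weeks in the body. Neither seems likely to account for the gap.

I would therefore read your pattern as a benefit from the scaffold, plus a further benefit most likely due to deferoxamine improving vascularisation and limiting iron-driven oxidative damage. Strictly, the extra 20 points measure the whole loading treatment, so assigning an exact share to the drug would take dressings processed identically without it. Higher HIF-1α, VEGF and CD31-positive vessel density in the loaded group would support the proposed mechanism, which closure alone cannot establish.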